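A hurried observer, finding a normal fluorescence ratio (Fv/Fm) in algae long kept in darkness, would call them active. They may have no measurable photosynthetic electron flow at all. The ratio indicates what the remaining apparatus might do, without testing sustained work.

Red blood cells invite a similar error. Remove their cholesterol and put it back, and the total can return to normal while they still squeeze badly through filters. Cholesterol-rich patches at their edges also remain absent, for unknown reasons.

In both, an undemanding test is passed and a demanding one failed.

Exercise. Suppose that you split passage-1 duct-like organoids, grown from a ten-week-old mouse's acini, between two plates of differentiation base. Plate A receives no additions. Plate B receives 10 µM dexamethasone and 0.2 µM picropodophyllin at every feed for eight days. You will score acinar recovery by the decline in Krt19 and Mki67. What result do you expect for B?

Solution. The score covers only the easier part of recovery, and so cannot register a shortfall in the rest. Like the ratio and the cholesterol total, it will look good. Enzyme expression, the counterpart of electron flow and filtering, goes unexamined, and B will be overrated.

You also need a fact that no analogy supplies. Both drugs launch redifferentiation, but continued exposure dampens the late induction of Amylase and Cpa1. The reason is unknown. Add a plate that gets both on days 0 and 2, then complete changes to plain base on days 4 and 6. Compare those two transcripts on day 8, when this plate should beat B.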